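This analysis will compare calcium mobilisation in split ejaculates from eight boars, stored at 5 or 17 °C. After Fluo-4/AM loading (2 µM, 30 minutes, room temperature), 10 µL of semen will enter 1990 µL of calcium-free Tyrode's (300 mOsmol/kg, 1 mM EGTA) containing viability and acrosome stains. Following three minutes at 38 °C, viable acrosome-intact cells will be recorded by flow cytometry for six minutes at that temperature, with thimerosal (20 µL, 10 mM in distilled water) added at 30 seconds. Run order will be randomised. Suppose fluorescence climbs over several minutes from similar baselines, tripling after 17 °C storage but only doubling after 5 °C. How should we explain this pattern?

We will read this pattern as reduced mobilisation of calcium from intracellular stores after storage at 5 °C, even among sperm that remain viable and acrosome-intact. The rise above baseline is about half that seen after 17 °C storage, although fluorescence ratios do not translate directly into calcium concentrations.

With no added calcium and 1 mM EGTA, influx is negligible, and the 200-fold dilution leaves any calcium carried over with the semen far below the chelator's capacity. Thimerosal, at about 100 µM final, modifies thiols, sensitising release channels such as IP3 receptors and inhibiting calcium pumps. A climb over several minutes fits net release from stores in the acrosome and neck region.

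The water used to deliver thimerosal could matter if it caused an osmotic shock, but 20 µL in about 2 mL lowers osmolality by only 1%, to roughly 297 mOsmol/kg, equally in both treatments. That is too little to explain either the rise or the difference. Gating excludes dead and acrosome-reacted cells, while similar baselines argue against a large difference in dye loading.

We will therefore compare baseline-normalised amplitude and area under the curve within each boar, giving eight pairs. A consistently smaller response at 5 °C will indicate that chilling leaves surviving sperm with less releasable stored calcium, less responsive release machinery, or both, in keeping with the cold sensitivity of boar sperm membranes.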